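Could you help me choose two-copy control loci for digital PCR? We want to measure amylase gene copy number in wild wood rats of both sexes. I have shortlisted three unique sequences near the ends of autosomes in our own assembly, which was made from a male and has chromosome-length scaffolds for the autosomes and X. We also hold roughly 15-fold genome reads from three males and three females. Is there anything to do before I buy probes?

Yes, first establish that both sexes carry two copies. Your donor had a Y, and pieces of it may have been joined to autosomes. A control in such a piece could look unique, yet fail in females and double your male estimates.

1. Scale each animal's coverage to its overall autosomal level. Retain sites without reads, since demanding coverage in both sexes erases the evidence.
2. Plot each sex along the chromosomes, enlarging the windows until autosomal ratios settle.
3. Around each control and amylase itself, compute S = 1 − (mean female depth / mean male depth).
4. Choose controls close to 0. Values near −1 indicate X-specific sequence. Values above about 0.7, where females have under 30% of male depth, suggest Y.
5. Test those suspects for male-only amplification by ordinary PCR.

Replace controls with intermediate scores too, because a quarter or so of Y fragments can fall short of the threshold. Finally, check that your chosen controls give matching concentrations within each of a few males and females.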